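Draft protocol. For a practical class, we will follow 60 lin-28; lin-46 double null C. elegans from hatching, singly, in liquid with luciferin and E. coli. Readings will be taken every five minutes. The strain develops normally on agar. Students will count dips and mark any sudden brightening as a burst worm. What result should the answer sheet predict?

Comments. Your expectations come from one environment, and your scoring key allows each signal only one meaning. A defect peculiar to a new environment will then be given whichever existing label fits best.

Here, expect up to about half the traces to rise steeply in place of the fourth dip. Students would report three molts and death by bursting.

That pattern can instead mark a fourth molt in which the pharyngeal cuticle fails to shed. The brightening itself is unexplained. Amend the exercise as follows.

1. Distinguish rises that replace a dip from rises that follow one.
2. Stop after the event and recover animals from numbered wells, including some with normal traces. Do not hand out agar-grown substitutes.
3. Use DIC to look for cuticle attached through the mouth plug, and for tissue extruded through the vulva.
4. Record confirmed shedding failures as four molts attempted and three completed.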